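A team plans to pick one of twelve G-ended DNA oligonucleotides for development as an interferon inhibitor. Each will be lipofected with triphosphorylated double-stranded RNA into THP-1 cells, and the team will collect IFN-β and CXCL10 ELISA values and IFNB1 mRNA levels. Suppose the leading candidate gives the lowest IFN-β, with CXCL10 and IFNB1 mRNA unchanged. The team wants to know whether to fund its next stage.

**Does normal CXCL10 show that the candidate is harmless?**
No. With such oligonucleotides, CXCL10 can persist, for unknown reasons, while viability falls and a global translational shutdown suppresses interferon. The ranking could reward toxicity.

**What should the team measure?**
It should run MTT at 20 hours on every candidate. Where interferon protein falls without its mRNA, it should pulse with puromycin at 6 hours (1 µg/ml, 10 minutes) and immunoblot against total protein, with untreated, T-ended and cycloheximide controls.

**When should funding follow?**
Advance the candidate only if viability and global translation both hold.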